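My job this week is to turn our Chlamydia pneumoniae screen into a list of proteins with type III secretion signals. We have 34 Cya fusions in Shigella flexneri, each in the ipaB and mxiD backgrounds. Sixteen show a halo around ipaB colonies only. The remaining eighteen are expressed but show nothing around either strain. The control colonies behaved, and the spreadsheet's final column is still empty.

I can fill in sixteen rows now. The other eighteen must wait for liquid cultures, because good expression and good plate controls do not make a missing halo conclusive. If our list is rich in true substrates, plates could miss around a third of the signals. Only retesting will tell me the loss here.

For each fusion, I will split exponential cultures of both strains into pellet and supernatant, concentrate the latter about 25-fold relative to the former, and blot for Cya. Reprobing must show IpaD outside the ipaB cells and cAMP receptor protein only in pellets.

I must also resist counting every new band. A trace from a massively expressed fusion is still "no signal". Using unsaturated exposures, I will divide the supernatant intensity by the supernatant-to-pellet ratio of culture volumes loaded, then divide that corrected value by itself plus the pellet intensity. Reference fusions, secreted and non-secreted, will guide me because no threshold has been validated.

I will write "signal" for clear, ipaB-specific release, and "unresolved" for control failures or mxiD release. Remaining negatives get their start codons checked against orthologs.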